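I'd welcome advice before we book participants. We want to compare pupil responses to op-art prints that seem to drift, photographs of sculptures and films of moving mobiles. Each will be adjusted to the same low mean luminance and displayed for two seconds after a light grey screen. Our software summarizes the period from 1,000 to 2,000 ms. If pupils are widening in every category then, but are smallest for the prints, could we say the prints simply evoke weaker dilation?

That summary would not justify it, because a smaller, widening pupil may be recovering from constriction. In this kind of presentation, static motion illusions produce just such a dip, while photographs and films produce continued dilation. The paths split around a third to half a second in, well before your software starts looking. Extending the average back to zero would still blur the fall into the rebound.

Save the raw recordings, express them relative to the mean of the 500 ms preceding each artwork, and graph them from onset. After piloting the timing, commit to a fitted slope over 400 to 650 ms, your existing late summary and a full two-second mean.

Whether apparent drift or sharp contrast and detail drives the dip remains open. To argue for drift, mix in non-drifting versions matched for luminance, contrast and spatial frequency. You would need them not to reproduce the dip, and the dip to follow each viewer's later motion ratings.

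Publish all three scores, and if the prints' early slope is reliably negative, describe their response as constriction followed by recovery.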